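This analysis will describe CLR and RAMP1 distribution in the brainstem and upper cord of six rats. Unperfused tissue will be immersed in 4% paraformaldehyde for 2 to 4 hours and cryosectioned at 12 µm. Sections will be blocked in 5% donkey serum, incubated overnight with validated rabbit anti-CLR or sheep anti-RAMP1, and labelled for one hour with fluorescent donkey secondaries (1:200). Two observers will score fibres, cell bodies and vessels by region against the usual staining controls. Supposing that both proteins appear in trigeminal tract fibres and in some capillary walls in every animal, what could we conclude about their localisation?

Let's start with what the microscope detects: bound secondary antibody, plus anything naturally fluorescent. Because we haven't perfused, the capillaries retain rat IgG and red cells. Could the donkey secondaries stick to vessel walls or recognise that IgG? They could, but to explain our result they would have to outline capillaries about as brightly without any primary. Our no-primary controls contain the same blood and vessels, so they would show this directly. Serum blocking reduces general stickiness, and cross-adsorbed secondaries would limit IgG recognition.

Red-cell autofluorescence would likewise persist in the controls, and it would sit in the lumen, usually across several channels. So if neither protein were there, we'd expect stained and control vessels to look alike. With validated primaries and wall staining clearly above those controls, neither artefact is a likely explanation.

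We can therefore conclude that CLR and RAMP1 immunoreactivity is consistently present in trigeminal tract fibres and a subset of capillary walls in these rats. That makes both plausible sites of CGRP reception. Placing both proteins in the same fibre or vascular cell would take confocal double labelling, and the distribution alone doesn't demonstrate an assembled, functional receptor.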